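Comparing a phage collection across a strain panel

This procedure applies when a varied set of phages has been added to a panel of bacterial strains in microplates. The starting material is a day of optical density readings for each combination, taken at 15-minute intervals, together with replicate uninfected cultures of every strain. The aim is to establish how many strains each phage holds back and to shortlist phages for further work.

1. **Integrate all curves from 0 to 24 hours.** Stopping when the control becomes stationary hides any later lysis and can make a widely active phage seem useless.
2. **Divide each infected area by its own strain's control area.** This allows for differences in growth. Values below 0.8 indicate susceptibility, unless controls alone vary that much.
3. **Note when the cumulative ratio first goes under 0.8.** Reporting this separately keeps speed from being confused with breadth.
4. **Repeat the scoring with a stationary-phase endpoint and examine changed calls.** The curves distinguish delayed killing from regrowth. Evidence for delayed killing is limited to a couple of related jumbo phages, so check your own.
5. **Pilot longer incubations for slow hosts or continuing declines.** Twenty-four hours is a practical choice with no claim to be optimal.
6. **Plate purified dilutions of hits.** Lysates may contain other inhibitors. Try 0.3% overlays, because firmer agar can conceal jumbo plaques.
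7. **Shortlist complementary phages, including slow ones, and sequence them.** Temperate phages should be excluded. These scores do not establish clinical efficacy.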